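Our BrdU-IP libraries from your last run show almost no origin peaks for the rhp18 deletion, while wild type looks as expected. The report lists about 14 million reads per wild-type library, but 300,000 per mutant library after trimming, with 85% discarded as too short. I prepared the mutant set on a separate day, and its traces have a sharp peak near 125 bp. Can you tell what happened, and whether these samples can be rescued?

Your mutant libraries are almost certainly mostly adapter dimer. It runs near 125 bp and has no insert, so the reads are discarded after trimming. The remaining depth is too low to conclude anything about origin firing in the rhp18 deletion.

The likeliest cause is too little DNA entering ligation, through a poor IP or sample loss. Excess adapter or too high a bead ratio could also contribute. Rescue depends on what the traces show at about 200 to 500 bp:

- If there is a visible smear, do one or two 0.8x bead cleanups, confirm that the dimer has gone and resequence. If necessary, add three to five PCR cycles after cleanup. Try a shallow run first to check duplication and origin enrichment.
- If there is essentially nothing, more sequencing won't help. Remake the libraries from saved IP material with adapter diluted about tenfold, or repeat the IP.

Before rebuilding, check enrichment by qPCR at an early origin against a late region. If it is poor, check BrdU labelling, including the strain's thymidine kinase and transporter, and DNA denaturation before the IP. Process wild type alongside the mutant this time, so that genotype isn't confounded with preparation day.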